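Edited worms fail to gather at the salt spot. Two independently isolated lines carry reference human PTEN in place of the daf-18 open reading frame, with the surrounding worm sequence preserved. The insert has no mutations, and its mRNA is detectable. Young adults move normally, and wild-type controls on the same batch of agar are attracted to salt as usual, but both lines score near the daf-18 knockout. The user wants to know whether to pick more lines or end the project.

Null-like behavior from a transcribed insert does not show that the human protein is unable to substitute. PTEN flanked by the daf-18 promoter and 3′ UTR can fail in this way even though it functions at single copy in another construct. More isolates of the same edit are unlikely to help.

To fix the problem, assemble a repair template that places GFP::T2A, in-frame PTEN with a stop codon, and the unc-54 3′ UTR behind the native promoter. Follow these with a loxP-flanked cassette for neomycin resistance and pharyngeal GFP. Cut just after the start codon, use roughly 500 bp arms flanking the worm reading frame, and skip cassette excision. Reproduce the entire arrangement, because its parts have not been evaluated separately. Too little protein is only a possible cause, and codon optimization and added introns are untested remedies here.

To verify the repair, run replicate plates of the new strain, wild type and a matched null together. Accept partial recovery that clearly exceeds plate scatter. If none appears, overexpress the cDNA in the relevant tissue from an extrachromosomal array. Recovery there suggests that the knock-in's expression still needs work.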